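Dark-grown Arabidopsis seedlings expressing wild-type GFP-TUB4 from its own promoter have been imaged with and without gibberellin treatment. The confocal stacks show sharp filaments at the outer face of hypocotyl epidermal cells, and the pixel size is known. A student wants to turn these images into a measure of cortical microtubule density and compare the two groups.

A hasty tally of filaments per cell would confuse larger cells with denser arrays. The usual normalization follows from how the image forms.

Tagged tubulin enters microtubules, so each resolvable filament produces an intensity peak along a line drawn across the array. With mean spacing s, a line of length L meets about N = L/s filaments. Density is therefore 1/s = N/L.

This reasoning requires good incorporation. That fails in roots, where wild-type GFP-TUB4 stays cytosolic and the Thr166-to-alanine version is the remedy. These cells belong to the hypocotyl, a shoot tissue, and their filaments are sharp. The existing reporter is suitable, and the ordinary count applies.

Draw a line across each cell, perpendicular to the prevailing filament direction. Count peaks using one threshold rule, and divide by the length in micrometres. Confirm in a subset that peaks match an independent microtubule label, and check that the line grows like untransformed plants. Average within seedlings, then compare treatments. Report filaments per micrometre, since an unresolved bundle counts only once.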